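"Newborn pituitary cells are hardly better than adult cells at forming organoids." That is the tempting reading when mouse cells of both ages grow in the adult medium. A leaner medium reveals a large newborn advantage, possibly because young cells supply several of the omitted factors themselves.

Poppy seedlings invite a similar error. In the sugary medium used for Arabidopsis, an immune-triggering peptide barely slows their growth. Without sucrose the response appears, perhaps because defence is no longer subsidised. In each case, a recipe established for one subject conceals what another can do.

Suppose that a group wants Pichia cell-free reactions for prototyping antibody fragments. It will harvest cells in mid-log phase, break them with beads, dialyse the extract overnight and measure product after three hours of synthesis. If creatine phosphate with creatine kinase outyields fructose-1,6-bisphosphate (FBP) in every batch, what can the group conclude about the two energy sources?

Two systems that work differently are receiving one standard treatment. Their scores will partly reflect how well each tolerates it, however often the test is repeated.

| Role | Pituitary | Seedlings | Lysate |
|---|---|---|---|
| Shared setting | Rich medium | Sucrose | Dialysis |
| Copes well | Adult cells | Arabidopsis | Self-contained kinase system |
| Underrated | Newborn cells | Poppy | FBP, which needs glycolysis |

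The match is one of logic only. The media supply too much, while dialysis probably takes away small molecules, still unidentified. The group would know the winner in dialysed extract, but might discard the more productive system.

**What to do:** Before rejecting FBP, remake the lysate without dialysis or gel filtration, desalting just a portion for reference. Test both sources in both portions at 20 mM with 35% lysate, using one product and no-template controls, then tune each separately. In Pichia, crude lysate can put FBP ahead about twofold, although evidence is limited and antibody fragments need their own check. Do not rely on replacing NAD and phosphate. That apparently fails to restore FBP's lead, and extra NAD can cut the yield of crude lysate.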